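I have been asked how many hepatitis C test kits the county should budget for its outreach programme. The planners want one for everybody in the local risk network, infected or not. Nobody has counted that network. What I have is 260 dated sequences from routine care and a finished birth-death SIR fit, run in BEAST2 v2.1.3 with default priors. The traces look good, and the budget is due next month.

My order is essentially the population size N, so I could buy five times too many kits. This setup can inflate N roughly fivefold and shrink per-pair transmission β roughly tenfold, despite healthy traces. Approximate Bayesian computation on tree shape recovers both better, although BEAST2 wins on removal and sampling.

I will root and date a bifurcating maximum-likelihood tree, then simulate ten trees per proposal, randomly pruned to 260 tips. Each tree gets ladderized and scaled to a mean branch length of one.

My similarity K totals Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) across internal-node pairs, one node per tree, with d² the summed squared child-branch differences. Tips and mismatched child configurations contribute nothing. My score k is the mean of K(A,B)/√[K(A,A)K(B,B)].

With flat priors and symmetric moves, I will accept with probability min(1, exp[2(k_new − k_old)/τ]), cooling τ = 0.01 + 0.01·exp(−0.0025t) over 10,000 steps t.

I cannot simply divide by five, because reports of the bias are mixed. Before budgeting, I will measure both methods' errors on comparable simulated alignments.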